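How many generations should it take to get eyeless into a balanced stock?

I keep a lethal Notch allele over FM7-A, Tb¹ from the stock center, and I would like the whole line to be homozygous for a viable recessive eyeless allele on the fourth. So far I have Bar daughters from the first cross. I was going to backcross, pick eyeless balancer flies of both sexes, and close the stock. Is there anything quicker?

Change the balancer first, because the males you intend to pick cannot live. The distributed FM7-A strain is an X;4 translocation. Bar and Tubby mark the large piece, Ts(1), while the rDNA and roughly 25–30 X-tip genes are attached to a complete, unmarked fourth called Ts(4). A balancer male can be Ts(1)/Y; Ts(4)/ey, but making him ey/ey takes away his only X tip. Since the Notch sons also die, your closed stock would have no fathers. Eyeless balancer females can appear, because their other X supplies a tip, so do not take them as a sign of progress.

Move Notch over a fluorescent FM7c, then make eyeless homozygous. That last step also eliminates any Ts(4) that followed unnoticed. If you really need Tubby, supply the tip with the free duplication Dp(1;f)1187, which rescues the males.

You can check your own stock with the backcross you already planned. Mate several of your Bar daughters to ey/ey males and score each sex separately. An intact balancer makes about half the balancer sons ey/ey. The translocation gives essentially no such sons, though it does give eyeless balancer daughters.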